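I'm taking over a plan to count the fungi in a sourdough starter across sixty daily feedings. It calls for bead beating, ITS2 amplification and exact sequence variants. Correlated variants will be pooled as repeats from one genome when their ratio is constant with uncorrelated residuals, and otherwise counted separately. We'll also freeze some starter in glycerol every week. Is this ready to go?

The pooling rule treats a statistical pattern as evidence of a physical container. Yet separate populations can be held in proportion by a common routine, and the contents of one kind of container can vary in aggregate if some are packed differently from others.

Here two yeasts on the same feeding cycle might keep a constant ratio, and I'd lose a species along with its association. Two strains of one yeast might carry the same repeat variants in different proportions, so that their turnover would give me an extra species. I'm extrapolating from limited evidence on bacterial 16S, but fungal ribosomal repeats are multicopy too, so it needs checking.

I'll change the rule before we start. Covariation will only pick the candidates, because a level ratio can't certify a shared cell and a wandering one can't rule it out. I'll classify both sequences and search whole genomes of their taxa and near relatives. Exact matches at separate loci in one genome, plus tight tracking, will justify pooling. Close matches to different taxa, with poor cross-matches, will keep them apart. I'll judge "poor" against the variation among those fungi's own repeats, without borrowing a bacterial threshold. Since assemblies often collapse repeats, other close pairs get counted both ways, and I'll sequence isolates from the frozen starter for any that are critical.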